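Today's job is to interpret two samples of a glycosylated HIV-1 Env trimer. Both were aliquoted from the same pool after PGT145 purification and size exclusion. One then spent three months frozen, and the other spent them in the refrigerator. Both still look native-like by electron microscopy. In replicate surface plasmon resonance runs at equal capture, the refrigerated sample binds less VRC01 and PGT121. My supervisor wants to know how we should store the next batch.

Lower binding at these two sites would make me question the purification if I were comparing PGT145 material with PGT151 or 2G12 material. Different columns can collect different glycoforms, altering epitopes well away from where they bind without changing the micrographs.

These tubes came from one finished pool, though, so they began with the same population of molecules. Column selection cannot explain the gap, and comparing resins would add nothing. I will report the refrigerated response relative to the frozen one, attribute the difference to storage, and recommend freezing.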